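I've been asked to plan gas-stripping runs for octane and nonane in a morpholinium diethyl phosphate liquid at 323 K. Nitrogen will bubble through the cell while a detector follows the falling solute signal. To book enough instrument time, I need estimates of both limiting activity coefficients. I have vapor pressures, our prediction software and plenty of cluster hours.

Spare computing time makes BP-TZVPD-FINE tempting, but that COSMO-RS level, though good for alcohols, ketones and ethers, can put alkanes tenfold high in these liquids. I'd book far too little time. BP-TZVP errs the other way.

I'll start with the cheapest level, BP-SVP-AM1, using AM1 geometries, BP/SVP COSMO single points and the matching parametrization. It should be closest, though still low, so I'll allow about a factor of two. Other labs report mixed results, so I'll check all three levels against my first octane decay before scheduling the rest.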